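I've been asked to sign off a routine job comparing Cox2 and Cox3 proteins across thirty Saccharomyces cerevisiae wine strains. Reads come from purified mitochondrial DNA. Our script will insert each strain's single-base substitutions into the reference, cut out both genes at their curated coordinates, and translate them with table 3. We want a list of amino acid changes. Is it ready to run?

Nuclear copies of mitochondrial sequence are the usual concern, but purified mitochondrial DNA leaves them little chance of swaying the calls.

Table 3 makes me stop briefly, since a translation setting can also steer a program's choice of gene boundaries. In MFANNOT it permits AUA starts, pulling 5′ ends into AT-rich flanks. If I were annotating that way, I'd locate genes with table 4 and translate afterwards with table 3.

But that error needs a step that searches for starts, and this script has none. The curated coordinates fix both ends before any code is consulted. Table 3 only supplies amino acids, and it is the right table for this species. I'll run the job as written.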